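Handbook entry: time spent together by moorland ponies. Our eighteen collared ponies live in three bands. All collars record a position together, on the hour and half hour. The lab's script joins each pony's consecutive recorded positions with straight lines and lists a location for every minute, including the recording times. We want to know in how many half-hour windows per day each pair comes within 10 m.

1. Use the script's tracks as they stand. Band-mates can lose recorded contacts when separately smoothed tracks shift away from their fixes. These lines pass through simultaneous fixes, so every recorded contact survives and no check for losses is needed.
2. Calculate each pair's separation every minute, because brief meetings can fall between fixes.
3. Count each half-hour window once if any minute is within 10 m, so that extra time steps do not inflate the total.
4. Divide by days of shared tracking. Report the rates as estimates, since ponies do not walk perfectly straight.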